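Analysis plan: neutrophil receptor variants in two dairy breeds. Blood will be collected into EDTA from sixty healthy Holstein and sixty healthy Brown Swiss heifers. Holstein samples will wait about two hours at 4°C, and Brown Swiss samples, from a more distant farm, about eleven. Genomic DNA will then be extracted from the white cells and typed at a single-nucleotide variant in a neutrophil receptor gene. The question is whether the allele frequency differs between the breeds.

All samples passing routine genotyping quality control will be analysed together, without adjustment for time in storage.

Unequal waits would matter if the outcome were the viability or oxidative burst of isolated neutrophils. Both are reduced after six hours in chilled heifer blood, and such work calls for isolation within three hours and balanced delays. Here the outcome is an inherited genotype. It stays the same whether a neutrophil is alive, apoptotic or damaged in handling, and EDTA blood refrigerated for eleven hours is routine material for DNA extraction.

DNA concentration and purity will be checked as usual. Each plate will carry both breeds, known-genotype controls and no-template controls, and failed calls will be repeated. Within each breed, allele frequency will be calculated as twice the number of homozygotes for that allele plus the number of heterozygotes, divided by twice the number of animals typed. The breed difference will be reported with a 95% confidence interval that allows for shared sires. Collection and transport will proceed on the planned schedule.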